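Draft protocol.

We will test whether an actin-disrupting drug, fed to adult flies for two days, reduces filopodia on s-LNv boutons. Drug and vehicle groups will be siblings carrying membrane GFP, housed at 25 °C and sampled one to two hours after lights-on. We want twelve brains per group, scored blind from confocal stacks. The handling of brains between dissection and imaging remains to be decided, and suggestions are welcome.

Comments. Most readers will worry about daily remodelling of these terminals, but your shared one-hour sampling window deals with that.

The open step matters more, because it could remove the very thing you expect the treatment to remove. Preserving tissue can eliminate its slenderest projections without visibly harming the rest, probably because their membranes are poorly stabilised. Once the controls have been depleted, little room remains to show a reduction. If you fixed these brains, both groups could have tidy arbors and low counts, and an effective drug might be declared inactive.

The boutons of s-LNvs carry numerous thin filopodia that are lost on fixation, so the protocol should specify fresh, unfixed brains:

1. Keep reporter copy number and temperature identical, as membrane reporters and temperature may themselves influence remodelling.
2. Alternate drug and vehicle flies, spreading the work over enough mornings to stay inside your window.
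3. Dissect one brain at a time in physiological saline, with no fixative, detergent or mounting medium.
4. Attach it to poly-lysine-coated glass with the posterior surface facing the objective, supporting any coverslip on spacers.
5. Image native GFP at low power, aiming to finish within about 15 minutes, and record the delay.
6. Report filopodia per bouton and per terminal for each brain, and check that counts do not track the delay.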